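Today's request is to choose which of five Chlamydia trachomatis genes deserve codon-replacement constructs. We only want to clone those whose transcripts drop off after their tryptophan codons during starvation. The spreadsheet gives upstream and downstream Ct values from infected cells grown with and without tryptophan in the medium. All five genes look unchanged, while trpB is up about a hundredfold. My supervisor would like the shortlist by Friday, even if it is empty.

Ordinarily I would trust trpB and strike off all five, but that could discard real candidates. Omitting tryptophan can derepress trpRBA, and even cause persistence, while a responsive gene like ytgCR stays unpolarized.

The shortlist must wait for a repeat with 120 µM indolmycin in tryptophan-free medium, beside vehicle and replete cultures. I'll count a negative only if a known polarity readout, such as ytgD:ytgA, drops relative to replete. Then I'll rank candidates by their decline in 2^(Ct5′ − Ct3′). Since the treatment difference rests on ytgCR alone, I'll measure that too.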